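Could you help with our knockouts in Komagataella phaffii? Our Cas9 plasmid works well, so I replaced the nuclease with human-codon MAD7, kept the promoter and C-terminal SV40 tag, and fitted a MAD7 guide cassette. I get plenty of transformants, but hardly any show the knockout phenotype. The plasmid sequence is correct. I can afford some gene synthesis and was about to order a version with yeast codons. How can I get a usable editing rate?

First replace the SV40 nuclear localization signal with one C-terminal copy of the signal from the yeast's own Set7 protein. SV40 serves Cas9 well but can cost MAD7 tenfold or more. Hold the order, because host codons can abolish editing and reduce colony numbers.

Signal and coding sequence interact, so build both signals onto several human-codon genes. Using one GUT1 guide, count transformants and score 40–70 random colonies per construct for poor glycerol growth. Evidence for Set7's advantage is narrow, so check your best combination at other loci.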